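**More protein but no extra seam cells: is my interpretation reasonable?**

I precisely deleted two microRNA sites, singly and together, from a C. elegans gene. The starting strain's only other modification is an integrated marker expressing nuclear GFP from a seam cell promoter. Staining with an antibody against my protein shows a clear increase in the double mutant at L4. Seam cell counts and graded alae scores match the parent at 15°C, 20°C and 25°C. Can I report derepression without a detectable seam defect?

**Best answer:** Yes. A result like this can mislead when the overexpressed protein carries a knock-in tag. The tag may reduce its activity enough to conceal the effects of having too much, and the edit then needs repeating in untagged animals. Your GFP is a separate cell marker. The edited gene makes native protein, so you have already scored the right animals.

Go ahead with the usual comparison against the marker-bearing parent. Divide the mutant's background-subtracted staining by the parent's, using the same stage, cell type and imaging settings. Report that ratio with the cell counts and alae scores, including animal numbers and confidence intervals so readers can see how small an effect you might have missed.

You can write that the sites limit protein accumulation and that deleting them caused no detectable seam defect at the temperatures tested. The broader claim that they are dispensable would call for removing a parallel repressor and comparing against that mutant alone, but the statement you propose needs no further strains.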